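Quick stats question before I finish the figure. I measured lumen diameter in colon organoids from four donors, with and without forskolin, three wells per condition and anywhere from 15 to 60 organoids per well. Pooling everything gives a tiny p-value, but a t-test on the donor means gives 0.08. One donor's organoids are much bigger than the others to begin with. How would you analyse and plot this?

I'd run a paired t-test on log-transformed diameters, with donor as the unit (n = 4). The pooled p-value is misleading because organoids from the same well and donor aren't independent. Pairing accounts for baseline differences, and logs put your large donor on the same fold change scale as the others.

Take the log of each diameter, average within each well, then average the three wells to get one value per donor and condition. Test those four pairs, and exponentiate the mean difference and its 95% confidence limits to get a fold change. In Prism, a ratio paired t-test on the corresponding geometric means does the same thing.

If your 0.08 came from an unpaired test or raw diameters, it may well drop. If it doesn't, report it with the effect size and the number of donors that responded. Keep the large donor unless something went technically wrong, and skip the Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs. A mixed model is useful if you have missing wells or covariates, but it needs random effects for donor, well and each donor's treatment response, and should give much the same answer here.

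For the figure, use a SuperPlot with a log y-axis. Show individual organoids as small, faint points coloured by donor, then overlay the donor geometric means as large symbols, joining each control to its forskolin partner. A small second panel can show the four fold changes, their geometric mean and confidence interval, and a reference line at 1. Give donor, well and organoid counts in the legend, and state that the test used donors.

Before finalising, check how you handled organoids with no visible lumen, since zeros can't be logged and dropping them mostly from controls could understate swelling. If they're common, report that fraction separately. Should you need firmer evidence, a preplanned set of additional donors will help far more than extra organoids.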